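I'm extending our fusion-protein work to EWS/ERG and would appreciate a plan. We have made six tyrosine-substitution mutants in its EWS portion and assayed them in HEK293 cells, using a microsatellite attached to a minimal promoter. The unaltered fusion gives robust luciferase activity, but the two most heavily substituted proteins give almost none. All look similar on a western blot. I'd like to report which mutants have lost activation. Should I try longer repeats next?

Change the promoter context before changing repeat length. In EWS/FLI, a domain mutant can be nearly silent on isolated repeats of various lengths, yet fully drive the native promoter and partly restore endogenous expression. That rests on one mutant and may not extend to EWS/ERG, so test it directly.

1. Put roughly 1.6 kb of NR0B1 promoter, with its repeat and start site, into a promoterless firefly plasmid. Confirm that wild-type EWS/ERG induces it.

2. Assay all six mutants on this and on the same repeat allele alone. Include repeat-deleted counterparts, wild type, empty vector and an EWS-domain deletion at matched expression.

3. Normalize firefly/Renilla to empty vector to obtain F. Report (F_mutant − 1)/(F_wild-type − 1) for each design, judging inactivity against variation in the domain deletion.

4. Describe anything that works on just one design as context-dependent. Reserve "inactive in these assays" for failure on both.

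5. Deplete the fusion in an EWS/ERG-positive line, add back representatives of every class, and compare many targets with wild-type rescue.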